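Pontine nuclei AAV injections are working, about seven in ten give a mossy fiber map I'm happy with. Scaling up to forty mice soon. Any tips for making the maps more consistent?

Seven in ten is respectable for a target that deep, so I'd keep your coordinates and recipe and concentrate on preventing drift. At that rate, forty mice will give you about 28 good maps, and if you need forty usable ones, plan on about 57.

Reserve one virus lot for the whole study and freeze it in single-use aliquots. Keep age, strain, surgeon and survival time consistent, with three to four weeks being typical for expression. Level bregma and lambda to within about 50 µm and check left to right as well, because one degree of tilt moves the tip roughly 100 µm at pontine depth. Use long, straight pipettes with matching tips, always zero depth from the same landmark, and confirm flow just before entering. If your delivery isn't already fixed, 50 to 100 nL at 20 to 50 nL per minute with a ten-minute wait is a sensible standard.

Before starting, spend an afternoon plotting the injection centers of your good and disappointing cases. Misses in one direction justify a small coordinate correction, while random scatter points to leveling or pipette bending. Shallow injections catch the reticulotegmental nucleus, which sends its own mossy fibers and can give a convincing but different map. Deep ones lose virus into the CSF and tend to look weak.

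Some variation will be real, since neighboring parts of the pons favor different lobules. Record each injection's center and extent, and express terminals per lobule as a fraction of the cerebellar total so that injection size matters less. Set your inclusion criteria now, based on the injection site and judged blind to the map, so you don't select for the pattern you expect.

Finally, run the mice in batches of eight to ten with experimental groups mixed, and check the first batch's histology before injecting the rest. That way, a bad lot or a misaligned frame costs you only a few animals.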